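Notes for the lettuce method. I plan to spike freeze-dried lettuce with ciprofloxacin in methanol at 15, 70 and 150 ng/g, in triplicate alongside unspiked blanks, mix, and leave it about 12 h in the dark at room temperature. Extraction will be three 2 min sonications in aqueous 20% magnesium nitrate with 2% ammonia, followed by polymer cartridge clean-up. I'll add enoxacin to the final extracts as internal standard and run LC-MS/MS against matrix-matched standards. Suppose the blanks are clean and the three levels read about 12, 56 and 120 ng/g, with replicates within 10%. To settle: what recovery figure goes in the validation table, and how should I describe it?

The table should give 80% recovery, described as the mean recovery of ciprofloxacin from fortified freeze-dried lettuce over 15–150 ng/g dry weight.

All three levels give the same figure: 12/15, 56/70 and 120/150 are each 80%. The blanks are clean, so there is nothing to subtract, and there is no sign that the fraction lost depends on concentration. Replicates within 10% show acceptable repeatability for trace residue work. I'll list each level with its own relative standard deviation, calculated from the individual results.

Because enoxacin goes into the final extracts, it corrects for injection and instrument variation but not for earlier losses. The matrix-matched standards account for ion suppression or enhancement. The missing 20% therefore represents loss across the procedure, from spiking through clean-up.

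Could drug left longer in the lettuce bind more tightly or degrade, making 80% flattering? Twelve hours gives the methanol time to evaporate and the drug time to sorb. Ciprofloxacin is stable when dry and dark, and any later degradation would be a storage stability question, separate from extraction efficiency. The extractant also targets the likely binding: concentrated magnesium complexes the drug and competes it off binding sites, while ammonia removes its net positive charge. A large extra fraction that resists three such extractions is unlikely to develop just from further standing. The entry reports recovery of a spike with a stated contact time, which is exactly what this experiment measures, so the figure needs no adjustment.

The entry will read: "Mean recovery of ciprofloxacin from freeze-dried lettuce fortified at 15, 70 and 150 ng/g and equilibrated for 12 h was 80% at each level (n = 3 per level, replicates within 10%), determined by matrix-matched calibration with enoxacin added after extraction. No ciprofloxacin was detected in unspiked blanks."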